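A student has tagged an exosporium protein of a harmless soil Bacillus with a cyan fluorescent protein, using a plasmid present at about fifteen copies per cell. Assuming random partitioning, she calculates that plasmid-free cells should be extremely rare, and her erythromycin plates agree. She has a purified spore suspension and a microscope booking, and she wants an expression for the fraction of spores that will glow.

Equating retention with labeling would overestimate the glowing fraction, possibly greatly. Among marker-bearing spores, a fraction e had mother cells expressing enough fusion, a fraction m of those matured it, and a fraction a of those assembled and kept it. With retention r, they contribute r × e × m × a. Plating and segregation calculations address only r, so even r above 0.99 permits many dark spores. Instead, measure p = fluorescent/total among several hundred brightfield-selected spores, against untagged controls. Single-copy integration typically gives dimmer labeling with p above 0.9, though limited evidence makes recounting necessary.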